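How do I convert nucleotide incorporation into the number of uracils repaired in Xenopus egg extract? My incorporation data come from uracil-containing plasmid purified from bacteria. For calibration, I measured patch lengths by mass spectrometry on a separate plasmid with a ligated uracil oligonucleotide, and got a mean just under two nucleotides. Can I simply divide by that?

Calibration data like yours come from ligase-sealed circles, which are relaxed, while plasmid from bacteria is negatively supercoiled. In egg extract, relaxation largely suppresses patches over two nucleotides, which can otherwise be the majority. Your divisor is probably too small, inflating the repair count.

Supercoil half your calibration plasmid with gyrase and ATP (about three hours, 37°C), mock-treat half, repurify both and verify on a chloroquine gel. Evidence is limited, so measure both. Divide total nucleotides incorporated by the supercoiled mean, counting upstream replacement and checking several downstream sequences.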